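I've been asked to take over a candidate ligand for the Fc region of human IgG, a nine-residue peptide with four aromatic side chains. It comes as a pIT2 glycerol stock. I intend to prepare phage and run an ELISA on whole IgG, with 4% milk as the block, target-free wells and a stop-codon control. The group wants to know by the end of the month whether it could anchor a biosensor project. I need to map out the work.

The main thing to allow time for is recloning. In pIT2 the peptide reaches p3 through a 27-residue His/myc linker, and a selective hydrophobic peptide on that linker can bind substantially to milk-blocked wells. If I took that at face value, I could throw away a usable ligand.

First I'll run the plate as planned. Good IgG binding with little signal on milk means I keep the vector. If the stop-codon phage give just as much background as my clone, I'll fix blocking, washing, phage dose and detection before touching the DNA. If only my clone sticks, I'll reclone. A quiet stop-codon control says nothing in the linker's defense, since no linker appears on those particles.

Second, I'll delete the tagged linker by inverse PCR, leaving exactly three alanines between the peptide and p3. The peptide stays as it is, and I'll sequence the junction to confirm the frame.

Third, I'll prepare fresh phage and detect them with an anti-phage antibody. Anti-His and anti-myc will have nothing to recognize.

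Fourth, I'll repeat IgG and milk-only wells side by side, again with non-displaying phage. I expect much less background and continued IgG binding. That expectation rests on a single aromatic nonapeptide in this vector with this blocker and target, so mine needs its own confirmation. An improvement won't explain itself, either. The peptide and long linker might form a sticky fusion, or the tags might bind milk proteins. The deletion covers both possibilities.

If IgG binding vanishes, I'll check display and then try a tag-free spacer of intermediate length. If background persists, I'll look at the blocker and plastic and test the synthetic peptide. Binding milk as strongly as IgG both on the short spacer and in synthetic form would justify rejecting it. If the three-alanine clone binds IgG cleanly, I'll recommend the peptide for the biosensor.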